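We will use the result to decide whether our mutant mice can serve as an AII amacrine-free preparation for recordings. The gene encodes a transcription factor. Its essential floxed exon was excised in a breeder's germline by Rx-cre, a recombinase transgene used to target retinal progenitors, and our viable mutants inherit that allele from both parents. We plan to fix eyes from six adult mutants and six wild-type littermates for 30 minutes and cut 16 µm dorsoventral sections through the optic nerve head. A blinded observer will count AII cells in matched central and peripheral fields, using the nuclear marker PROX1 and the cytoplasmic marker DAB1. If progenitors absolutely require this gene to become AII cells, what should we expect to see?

Our observer will be counting PROX1-positive nuclei surrounded by DAB1-positive cytoplasm at the inner edge of the inner nuclear layer. PROX1 also labels horizontal cells, bipolar cells and some other amacrine cells, so it should persist even without AII cells. Requiring both markers in the right position deals with that. Thirty minutes of fixation is reasonable for retinal immunostaining, and the wild-type littermates will reveal any general staining failure.

The bigger question is whether every progenitor really lacks the gene. Rx-cre can recombine unevenly, and in an ordinary conditional mutant, progenitors that escaped excision could leave patches of normal AII cells despite an absolute requirement. But here the excision happened in a breeder's germline, and our mutants received the deleted allele from both parents. The fertilized egg therefore had no intact copy, and neither does any retinal cell descended from it. Where or when Cre is expressed no longer matters. Nor does viability imply residual function, since a gene can be essential for one retinal cell type without being essential for life.

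Sampling could mislead us if survivors were confined to nasal or temporal regions that dorsoventral sections miss. With no mosaicism and an absolute requirement, though, there is no source for such patches. AII cells are also among the most numerous amacrine cells, so matched fields from six animals per group will easily distinguish absence from a normal population.

We might also wonder whether the factor merely switches on the markers, leaving unstained AII cells behind. That would require losing both a nuclear regulator and a cytoplasmic signaling protein while preserving cell identity, and under the premise we are considering, the cells never form in the first place.

We should confidently expect essentially no double-labeled AII cells in any mutant, centrally or peripherally, with no spared patches, alongside normal numbers in littermates and remaining PROX1 staining in other cell types. The counts can go ahead as designed.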